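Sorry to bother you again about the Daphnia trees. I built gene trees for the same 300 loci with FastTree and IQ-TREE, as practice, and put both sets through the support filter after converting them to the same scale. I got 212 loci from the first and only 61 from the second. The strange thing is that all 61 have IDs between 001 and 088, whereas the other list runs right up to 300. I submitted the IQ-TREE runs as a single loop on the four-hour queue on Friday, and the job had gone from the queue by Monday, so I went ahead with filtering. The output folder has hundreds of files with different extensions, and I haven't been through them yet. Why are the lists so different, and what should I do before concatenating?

Your IQ-TREE job almost certainly hit the four-hour limit around locus 088. The pass rates agree nicely: 61 of 88 is 69%, and 212 of 300 is 71%.

To confirm, run ls *.iqtree | wc -l in the output folder, which counts the finished runs. If it gives about 88, look for a timeout in the job log. If it gives 300, check which files your conversion and filter scripts read.

Resubmit the unfinished loci as a job array, or request about 15 hours for the loop. With the same command, IQ-TREE resumes the interrupted locus from its checkpoint.

Once all 300 finish, refilter and concatenate the loci on the IQ-TREE list, probably around 200. Expect some differences from FastTree, whose support measure differs from a bootstrap even after rescaling.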